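Solids chosen to be inert offer countless weak contacts, which together can capture much of a dilute solute.

Indocyanine green, a dye used to test photoacoustic scanners, is one example. In narrow PTFE tubing it can produce a ring-shaped image and a shifted spectrum, probably by gathering on the wall. The instrument may then be blamed.

Absorbents for collecting salmon mucus give the opposite view, because only the liquid is measured. Antibody readings fall with gauze, and readings of the immune protein C5 fall with medical wipes, probably because each material keeps some protein.

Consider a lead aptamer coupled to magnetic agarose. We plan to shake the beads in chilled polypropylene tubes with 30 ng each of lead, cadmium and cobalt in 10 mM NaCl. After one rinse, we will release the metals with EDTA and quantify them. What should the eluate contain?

Traces again meet an extensive surface, here bead and DNA backbone. As with the tubing, whatever sticks contributes signal. We should therefore suspect that all three metals will appear, and that lead recovery will exaggerate recognition.

An absorbent can be replaced, but an aptamer needs its backbone. Since dilute monovalent salt lets DNA hold divalent metals irrespective of sequence, the medium must change. On Sepharose cartridges, loading in 5 mM MgCl₂ at pH 6.0 and washing with 5 mL, both at 4 °C, removes most cadmium and cobalt. Lead recovery is about 80%, versus 10% on control DNA. Start there with magnetic beads, and verify both distinctions by assaying every fraction alongside poly-T beads.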